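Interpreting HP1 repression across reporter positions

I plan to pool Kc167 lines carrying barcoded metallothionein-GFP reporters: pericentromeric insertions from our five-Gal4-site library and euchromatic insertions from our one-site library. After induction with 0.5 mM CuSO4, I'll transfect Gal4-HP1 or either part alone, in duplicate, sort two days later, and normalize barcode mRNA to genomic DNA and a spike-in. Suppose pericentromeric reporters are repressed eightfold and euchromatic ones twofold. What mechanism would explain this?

Before reaching for a chromatin mechanism, I want to count how much HP1 each reporter can recruit. Each Gal4 site holds one dimer, so the pericentromeric reporters can carry about ten tethered HP1 molecules and the euchromatic ones about two. Transfected cells probably make many thousands of fusion molecules, so protein is unlikely to run out. Even at saturation, the fivefold difference in capacity remains, and it coincides exactly with location.

Is that enough? If one site gives twofold repression and sites act multiplicatively, three effective sites give eightfold. If repression above baseline grows linearly, five give roughly sixfold. These are crude models, but both approach the observed gap without any position effect, and HP1 self-association could steepen the response. Normalizing to DNA and a spike-in cannot remove this, nor can expressing either part alone.

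Could Gal4 instead bind better in heterochromatin? It would need severalfold higher occupancy there, whereas compact chromatin should, if anything, hinder access. Local HP1 might retain the fusion somewhat, but I would not expect that to rival five sites against one.

My likeliest explanation is therefore greater HP1 recruitment by the five-site construct. Cooperation with resident H3K9 methylation and HP1 is possible, but this comparison cannot demonstrate it. I would compare pericentromeric and euchromatic insertions within the five-site library, ideally repeating that within the one-site library. Only a gap that persists at equal site number would call for a chromatin explanation.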